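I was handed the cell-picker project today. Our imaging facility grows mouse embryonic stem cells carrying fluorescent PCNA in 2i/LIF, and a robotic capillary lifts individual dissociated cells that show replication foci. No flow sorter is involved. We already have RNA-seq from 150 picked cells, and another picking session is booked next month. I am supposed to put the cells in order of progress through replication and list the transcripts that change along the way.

My first impulse is to run CellCycleScoring, but picking by foci gives me a pure S-phase sample, just as sorting would. Seurat calls anything with two negative scores G1. I might guess that would affect a quarter of the cells, but its control genes are too loosely matched to guarantee scores centered on zero. With these cells, I should be ready for more than half. That would be no reason to blame the robot or drop cells. The occasional S call will probably be early S, and the occasional G2/M call late S.

Changing to mouse gene symbols won't repair the suspected biological mismatch, and another system's progression markers are unlikely to carry over. I need to measure replication and expression together next month.

1. I'll request cells spanning the foci patterns, plus newly divided cells without foci as G1 controls.
2. I'll lyse each with carboxylic acid magnetic beads, keeping the chromatin on the beads and taking the liquid for full-length RNA-seq.
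3. I'll amplify the DNA and aim for four million reads per cell. Bins will be 40–80 kb, or larger if counts are thin. After G1 correction, I'll call replicated bins with a two-state hidden Markov model.
4. Leaving out X, abnormal chromosomes and blacklisted regions, I'll compute 100 × replicated bins / analyzed bins. The two ends of S look alike, so I'll keep 10–90%.
5. I'll fit a generalized additive model of log expression on that percentage for every gene. My cutoffs will be a false discovery rate of 0.05 and at least 1 TPM in a fifth or more of the cells.
6. I'll make a diffusion map from the survivors and see whether it follows replication. The existing 150 cells can be my independent set, where Plk1 should climb along the trajectory.

Little is known about how the mislabeling varies among lines, so I'll check Seurat's calls against our DNA. I'll use the new markers only within S-phase.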